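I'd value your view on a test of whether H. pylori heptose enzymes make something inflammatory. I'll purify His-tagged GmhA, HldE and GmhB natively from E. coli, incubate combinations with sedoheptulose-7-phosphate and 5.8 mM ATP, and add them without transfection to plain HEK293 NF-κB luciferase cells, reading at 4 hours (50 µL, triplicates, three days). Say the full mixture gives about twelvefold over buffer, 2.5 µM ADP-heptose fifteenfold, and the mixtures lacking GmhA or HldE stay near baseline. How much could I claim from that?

If the conclusion that these enzymes make an NF-κB activator proved wrong, the first place to look would be material carried over from E. coli, such as endotoxin, flagellin or bound ADP-heptose. Plain HEK293 cells lack functional TLR4 signalling but can respond to the other two. However, the mixture lacking GmhA contains HldE and GmhB, and the one lacking HldE contains GmhA and GmhB. Every preparation, along with the ATP and substrate, is therefore present in an inactive mixture. Contaminants would have to be nearly silent in both pairs yet give twelvefold activation together, which is unlikely.

What those omissions cannot see is a co-purifying E. coli enzyme performing one reaction step. Traces are unlikely to replace the abundant recombinant GmhA or HldE, and each omission shows that the other preparations cannot supply the missing activity. This would matter mainly if the mixture lacking GmhB were active, since a stray phosphatase could then be responsible.

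The results would support the claim that the H. pylori enzymes, in a reaction requiring GmhA and HldE, generate a product that activates NF-κB without transfection. The likeliest product is ADP-heptose, because HldE has both kinase and adenylyltransferase activities, and the intermediate heptose bisphosphate acts poorly from outside cells over four hours. Naming the product would take LC-MS, and assigning the pathway would take ALPK1 or TIFA knockout cells. The stated results do not establish a GmhB requirement, and twelvefold versus fifteenfold does not measure yield, since the reporter may be near saturation.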